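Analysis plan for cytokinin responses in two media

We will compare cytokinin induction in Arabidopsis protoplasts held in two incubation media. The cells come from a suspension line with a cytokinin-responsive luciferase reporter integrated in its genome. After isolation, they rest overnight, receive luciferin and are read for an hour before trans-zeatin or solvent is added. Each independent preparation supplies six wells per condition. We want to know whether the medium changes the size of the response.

The overnight rest will be retained, and the curves will be analyzed in the standard way. A long rest is a concern when suspension protoplasts have just been transfected with a reporter plasmid. Luciferase then accumulates without hormone and probably obscures most of the induction, although endogenous genes still respond. Such experiments call for luciferin at about 6 hours and hormone at 7. Our reporter is stably integrated, so there is no burst of expression from newly delivered DNA, and that schedule does not apply.

We will first verify that wells assigned to hormone and solvent agree during the baseline hour. Each curve will then be integrated over the same interval after treatment. For every preparation and medium, we will divide the mean treated area by the mean mock area to obtain fold induction, and subtract mock from treated to obtain hormone-specific activity.

The media will be compared within preparations, with the preparation as the biological replicate. Both measures will be presented with confidence intervals, alongside mock activity.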